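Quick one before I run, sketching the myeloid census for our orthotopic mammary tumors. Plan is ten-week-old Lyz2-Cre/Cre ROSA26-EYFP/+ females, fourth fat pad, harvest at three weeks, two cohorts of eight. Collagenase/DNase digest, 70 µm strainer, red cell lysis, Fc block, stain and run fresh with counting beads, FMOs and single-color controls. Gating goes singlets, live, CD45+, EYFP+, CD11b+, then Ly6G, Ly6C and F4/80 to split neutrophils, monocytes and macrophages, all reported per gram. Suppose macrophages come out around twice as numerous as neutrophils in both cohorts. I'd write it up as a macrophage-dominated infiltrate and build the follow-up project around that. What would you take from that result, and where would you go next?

A twofold ratio depends on both cell types having a similar chance of being counted, so I am looking for places where one could drop out. Neutrophils are fragile, but running fresh limits that loss, and incomplete digestion would tend to cost macrophages instead. Beads and per-gram reporting scale both populations equally. Homozygous Lyz2-Cre mice lack lysozyme M, which belongs in the description of the model, but they still make both lineages.

The EYFP gate bothers me more. Using it for a census assumes that all myeloid cells have recombined the reporter and accumulated enough protein to be seen. That works reasonably for mature cells in healthy tissue, but mammary tumors can draw young granulocytes and monocytes rapidly out of the marrow, leaving less time for either step, though laboratories differ on whether labeling actually falls inside tumors. ROSA26-EYFP is also fairly dim, particularly in small cells, while macrophages are large, longer-lived and autofluorescent in that channel. As a rough illustration, equal populations would look like two to one if 90 percent of macrophages and 45 percent of neutrophils passed the gate. FMOs cannot recover unlabeled cells, and a second cohort would repeat the bias.

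I also wonder what else is F4/80-positive. Mammary tissue and some of its tumors contain many eosinophils, which express CD11b and F4/80 with little Ly6G. They could be counted as macrophages, especially once the EYFP gate is removed.

I would treat macrophage dominance as plausible but at real risk of being inflated, and make two changes before building on it. First, count from all live CD45+ CD11b+ cells, reporting EYFP positivity within each subset, which needs only regating. Second, exclude eosinophils using Siglec-F and side scatter. I am fairly sure the present gates could skew the ratio, though unsure by how much. If the excess survives, I would pursue the macrophage project.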